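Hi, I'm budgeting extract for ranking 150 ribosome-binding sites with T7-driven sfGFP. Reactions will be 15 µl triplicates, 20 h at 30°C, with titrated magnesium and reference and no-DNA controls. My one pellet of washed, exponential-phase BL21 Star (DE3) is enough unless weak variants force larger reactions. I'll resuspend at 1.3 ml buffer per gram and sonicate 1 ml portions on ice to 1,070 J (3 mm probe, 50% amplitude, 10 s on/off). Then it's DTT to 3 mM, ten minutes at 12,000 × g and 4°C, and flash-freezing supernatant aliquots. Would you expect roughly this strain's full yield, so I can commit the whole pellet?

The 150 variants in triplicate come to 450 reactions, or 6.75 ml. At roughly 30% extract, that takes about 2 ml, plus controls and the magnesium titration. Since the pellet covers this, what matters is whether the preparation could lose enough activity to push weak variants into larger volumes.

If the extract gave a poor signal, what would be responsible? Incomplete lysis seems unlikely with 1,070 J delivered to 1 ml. Excessive lysis is harder to exclude. That energy would warm a millilitre by roughly 250°C if none escaped, so you depend heavily on the ice, and cooling does not stop cavitation acting on the released contents. Nothing in the plan shows that activity survives. Calculation takes me no further than that, since damage depends on the actual tube, probe and cells.

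The rest is empirical and not widely tested. With these settings, about 540 J/ml can give good BL21 Star extract for direct freezing, whereas about 1,070 J/ml can lower its activity. Warm incubation and another spin can help an over-sonicated extract, though full recovery is not assured.

I would not budget on full yield or commit the pellet yet. Prepare 1 ml at 540 J and 1 ml at 1,070 J. Clarify both, then give half of the high-dose supernatant an hour at 37°C and a second ten-minute spin at 12,000 × g. Compare the three extracts in triplicate with your reference and no-DNA controls, and prepare the rest by the best method.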